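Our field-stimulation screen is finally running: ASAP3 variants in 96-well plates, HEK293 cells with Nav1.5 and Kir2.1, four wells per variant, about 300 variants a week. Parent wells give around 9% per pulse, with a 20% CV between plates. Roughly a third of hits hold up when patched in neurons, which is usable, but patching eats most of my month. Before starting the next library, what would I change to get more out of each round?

I'd add a confirmation step between the plates and the neurons, so that you patch fewer, better candidates. Retest the top 20 to 30 variants from fresh, sequenced DNA on two separate days. Then field stimulate the survivors in cultured neurons, with synaptic blockers such as 10 µM NBQX and 50 µM APV, and patch only the best five or so.

Kir2.1 can shrink ASAP responses unequally across variants, so you may be selecting partly for resistance to it, which neither retesting nor normalizing corrects. Before the next library, clamp the parent and several variants from −120 to +80 mV with and without Kir2.1. If rankings change, try Kir2.2, titrating its DNA against resting potential and checking that cells still spike and rankings hold.

Also put about eight parent wells across every plate and normalize to their median. Your 20% CV matters little if whole plates move together. If the scatter within plates is small, two wells per variant on separate plates would nearly double your throughput.

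Rank on more than amplitude. Response times the square root of brightness approximates shot-noise-limited performance, and a coexpressed red protein helps separate brightness from expression. Score kinetics too, ideally at 500 Hz or faster, because HEK spikes are much broader than neuronal ones and flatter slow variants.

Before any of this, look at why your previous hits failed. If they don't repeat in your screening cells, replication is the fix. If they respond well to long steps but poorly to spikes, weight speed more heavily or test action potential waveforms in patched HEK cells. If they stay inside neurons, a quick localization check will remove similar variants without any patching.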